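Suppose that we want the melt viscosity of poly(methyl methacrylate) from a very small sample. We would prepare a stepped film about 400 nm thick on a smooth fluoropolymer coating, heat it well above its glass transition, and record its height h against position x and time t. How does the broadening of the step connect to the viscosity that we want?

Most people would assume no slip, yet polystyrene slips on such coatings, so this polymer needs checking.

Surface tension γ creates pressure p = −γ ∂²h/∂x². Assuming gentle slopes and a slip length b much below h, the flux at viscosity η is −(h³ + 3bh²)(∂p/∂x)/(3η). Conserving volume gives

∂h/∂t = −(γ/3η) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

Slip therefore mimics lower viscosity. Anneal an identical film on silicon alongside, fitting γ/η with b = 0. Fix that ratio and the thicknesses, then fit only b on the coating. Accept b if two base thicknesses agree and late profiles collapse against x/t^(1/4).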